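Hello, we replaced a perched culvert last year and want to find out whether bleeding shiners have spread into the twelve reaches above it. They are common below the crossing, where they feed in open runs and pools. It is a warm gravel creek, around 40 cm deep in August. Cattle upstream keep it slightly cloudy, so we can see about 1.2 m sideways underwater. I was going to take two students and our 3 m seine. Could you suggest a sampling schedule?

Build the schedule around snorkeling, since empty nets could make a working culvert look like a failure. With open-water fishes such as dace and chub, a small seine often gives only a third to half as many detections. Your cloudiness is no argument for netting, as it lowers detection either way, and your depth favors the snorkeler.

Start below the crossing. I am extrapolating to your shiner, so confirm that everyone can identify it underwater, then try both methods on several reaches. Swim first, before the net stirs things up.

Next, survey 100 to 200 m at every upstream reach on bright days with visibility above 1 m. Advance against the current at about 2 m per minute, covering all wadeable habitat. Repeat the whole set before summer ends, noting clarity, depth, velocity and temperature each time.

Last, estimate detection p for each method with an occupancy model. So few reaches will give wide intervals, so use the lower limit of p in (1 − p)^k, the chance of missing the fish on all k visits, when deciding whether to go back.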